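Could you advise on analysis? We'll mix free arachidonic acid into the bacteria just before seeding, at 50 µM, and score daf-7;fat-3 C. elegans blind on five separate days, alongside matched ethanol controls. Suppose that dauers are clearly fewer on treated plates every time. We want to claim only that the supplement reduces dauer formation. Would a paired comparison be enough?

Your compound has to travel from the food into the animal, and whenever a barrier limits entry, activity is underestimated. With this feeding method, free arachidonic acid can miss a rescue that the methyl ester reveals, probably because it crosses membranes less well.

That misleads someone who is interpreting a negative, or estimating the largest possible effect. You are supposing a consistent positive and claiming only its direction. Poor uptake might shrink your difference, but it couldn't create it, so that outcome would need no repeat with the ester and no uptake measurements.

Go ahead with the free acid data. Calculate each day's dauer fraction for both conditions, compare them with days as the paired replicates, and report the difference with its confidence interval.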